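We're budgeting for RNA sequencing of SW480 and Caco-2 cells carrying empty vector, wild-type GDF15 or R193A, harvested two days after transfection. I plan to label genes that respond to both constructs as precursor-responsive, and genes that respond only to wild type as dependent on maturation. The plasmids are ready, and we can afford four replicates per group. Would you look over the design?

The same cleavage-site mutant can leave different mixtures around different cells. R193A pushes secreted GDF15 toward precursor in SW480, as in HCT116 and LoVo, but mature-sized protein persists with Caco-2. Your shared genes could thus be responding to mature protein. Before sequencing, express both constructs with C-terminal tags in each line and compare their media on one reducing tag blot. If the mutant keeps the mature band, try first a whole-precursor search for backup motifs, treating hits as candidates. Wherever that band is more than negligible, label the genes "R193A-responsive" instead.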